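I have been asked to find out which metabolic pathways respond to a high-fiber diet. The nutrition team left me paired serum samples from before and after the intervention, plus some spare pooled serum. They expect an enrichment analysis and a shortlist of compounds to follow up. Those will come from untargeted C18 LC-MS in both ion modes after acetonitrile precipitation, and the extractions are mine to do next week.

The serum must reach 1% formic acid before it meets any acetonitrile. I'll mix 5 µL of 10% acid into 45 µL, hold it briefly on ice, and follow with 200 µL of cold solvent. Otherwise, faint or erratic features could drop off my list and skew the pathway ranking. Acid may free compounds from carrier proteins, though that is unproven. I can't skimp on the dose or make up for it in the final vial. First I'll extract the pool both ways, looking for higher intensities in each mode and tighter replicates chiefly in positive.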